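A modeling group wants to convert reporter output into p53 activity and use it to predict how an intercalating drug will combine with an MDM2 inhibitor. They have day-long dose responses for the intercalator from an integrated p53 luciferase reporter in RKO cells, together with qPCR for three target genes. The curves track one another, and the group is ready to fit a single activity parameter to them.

Measure matched p53-null cells before fitting. Write each readout's per-cell increase over vehicle as Δ(wild type) = P + C, where P requires p53 and C does not. Nucleosome destabilization can contribute C to reporter and transcripts alike, so their agreement cannot isolate P. Deleting p53 gives Δ(null) = C, and subtraction estimates P if the contributions add, which is only an approximation. Etoposide damages DNA without histone eviction, so include it and expect a null-cell reporter increase near zero. Evidence for C varies across laboratories, so measure it for this drug.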